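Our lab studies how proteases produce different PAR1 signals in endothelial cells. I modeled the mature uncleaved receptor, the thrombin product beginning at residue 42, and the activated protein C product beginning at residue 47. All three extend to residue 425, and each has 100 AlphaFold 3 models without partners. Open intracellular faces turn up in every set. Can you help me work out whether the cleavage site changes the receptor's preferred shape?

An open face can appear in any of these forms because AlphaFold 3 can thread PAR1's own C-terminal tail into the effector cavity. Even at low pLDDT, that tail can spread the helices and obscure what cleavage does.

Keep your three N-termini, but give every input one shared endpoint immediately after helix 8. Run 20 seeds with five models apiece, since trimming finished coordinates cannot undo the bias. Then compare helix 3 to helix 6 separations among the new ensembles, and test any predicted difference with G protein and arrestin recruitment assays.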